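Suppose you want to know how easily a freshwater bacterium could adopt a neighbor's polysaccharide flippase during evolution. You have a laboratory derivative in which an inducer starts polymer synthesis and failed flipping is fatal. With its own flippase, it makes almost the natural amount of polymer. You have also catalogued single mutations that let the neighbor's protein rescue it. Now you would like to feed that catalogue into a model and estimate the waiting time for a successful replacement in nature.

Use the whole catalogue, and your waiting time may come out much too short, because many of those routes, perhaps most, could be lethal at natural expression. Remember which protein gave you that almost natural yield. It was the efficient resident, whose output cannot reveal the burden on a struggling newcomer.

So before modeling, restore native control of pathway entry and introduce each mutant while an inducible resident flippase protects the cell. Turn that protection off, then delete it from the survivors. Only mutants that still grow and make polymer count as one-step routes.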